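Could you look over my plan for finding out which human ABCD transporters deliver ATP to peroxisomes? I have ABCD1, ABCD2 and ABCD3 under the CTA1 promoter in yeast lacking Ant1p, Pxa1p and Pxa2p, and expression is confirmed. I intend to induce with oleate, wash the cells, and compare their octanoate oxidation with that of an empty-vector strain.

Grow every strain, including empty vector, overnight on 2% ethanol, with no added fatty acids or Tween 80. Cells turn oleate into oleoyl-CoA, which apparently competes with ATP at ABCD2 and ABCD3, so both can look inactive even after washing. ABCD1 prefers longer chains and would still work, giving you false reassurance. Ethanol leaves enough β-oxidation capacity to run your octanoate assay as planned. The competition is only inferred from intact cells, so add oleate to parallel cultures and check whether the ABCD2 and ABCD3 gains over vector shrink.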